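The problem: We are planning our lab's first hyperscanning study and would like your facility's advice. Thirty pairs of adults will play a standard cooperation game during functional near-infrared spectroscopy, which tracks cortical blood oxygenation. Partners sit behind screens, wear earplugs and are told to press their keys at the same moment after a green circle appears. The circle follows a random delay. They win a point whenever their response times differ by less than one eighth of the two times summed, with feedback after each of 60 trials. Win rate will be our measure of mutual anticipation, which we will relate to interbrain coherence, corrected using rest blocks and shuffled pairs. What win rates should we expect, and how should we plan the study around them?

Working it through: Let's see what your rule demands before guessing a number. For wins to measure anticipation, two people who ignore each other should usually lose. One eighth of the sum is a quarter of the average response time, so at 300 milliseconds they have a window of 75 milliseconds either way. Equivalently, they win whenever the slower time is less than 9/7 of the faster, a difference of about 0.25 on a log scale.

From general knowledge, simple reaction times vary by roughly 15 to 20 percent within a person. For two independent people of similar speed, the log difference then has a standard deviation of about 0.21 to 0.28. That gives roughly 63 to 76 percent wins with no coordination at all. Unequal speeds and lapses will pull that down somewhat.

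Could they do better by sensing each other's movements? The screens and earplugs should largely prevent it. Could they share a rhythm? The random delay removes that, leaving reacting promptly to the circle as a very good strategy. Feedback does let them adjust their speeds, so real adaptation is possible, but it sits on a large baseline set by how similar and steady they already are. With 60 trials, sampling error alone is about six percentage points per pair, which could rival that adaptation.

Your rest blocks and shuffled pairs don't fix this, because they correct the coherence and leave the win rate untouched. Two attentive, similarly quick people might score highly on both without anticipating anything.

So I'd expect average wins of around 60 to 70 percent. The exact figure is uncertain, but I'm fairly sure most would happen without cooperation, though labs have had mixed results on whether simply reacting quickly is enough to win. I'd add a matched, counterbalanced block in which both partners simply react for themselves without joint feedback, score it by the same rule, and make the cooperative gain your measure. Try that on a few pairs with keyboards alone before booking the optodes. If the gain is near zero, change the game before spending your thirty pairs on it.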